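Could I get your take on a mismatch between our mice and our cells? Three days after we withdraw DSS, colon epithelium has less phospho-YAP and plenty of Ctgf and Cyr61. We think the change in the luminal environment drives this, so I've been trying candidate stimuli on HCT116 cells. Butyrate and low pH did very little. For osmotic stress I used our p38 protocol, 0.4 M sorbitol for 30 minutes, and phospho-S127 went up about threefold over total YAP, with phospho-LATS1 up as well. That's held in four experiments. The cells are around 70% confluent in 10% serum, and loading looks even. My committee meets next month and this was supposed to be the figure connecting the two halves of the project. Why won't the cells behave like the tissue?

My best bet is dose. Sorbitol at 0.2 M or more activates LATS, but the osmotic rise in recovering colon corresponds to only about 0.1 M. That dose can instead lower YAP phosphorylation through the kinase OXSR1. This may not hold in HCT116, so check.

- Try 0, 50, 100, 200 and 400 mM for 20 minutes, 2 hours and 6 hours, reading CTGF and CYR61 alongside phospho-S127. Measure fecal water osmolality to anchor the dose, matching the rise over untreated mice.
- Use confluent, serum-starved cells, since yours probably have little room for further YAP activation. Serum readdition is your positive control.
- If 100 mM works, test whether OXSR1 knockout abolishes the response.
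- If nothing activates YAP, the driver may be repair signaling through matrix, IL-6 or PGE2. Try those, ideally in organoids.

For committee, show the dose response, and present the luminal link as a hypothesis.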